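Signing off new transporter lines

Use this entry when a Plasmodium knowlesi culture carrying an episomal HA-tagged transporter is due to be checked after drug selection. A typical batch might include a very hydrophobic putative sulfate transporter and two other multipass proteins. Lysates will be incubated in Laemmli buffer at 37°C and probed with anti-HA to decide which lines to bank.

1. Run a room-temperature aliquot before rejecting any line whose hydrophobic target gives no band. In these lysates, such a protein can be missing after 37°C yet appear without warming, even when its batchmates blot well. The rule comes from working experience with one transporter, without parallel testing.
2. Lyse with protease inhibitors and digest with DNase I for 30 minutes at 37°C, before adding sample buffer. Undigested DNA makes unheated samples too viscous to load well.
3. Add an equal volume of 2X Laemmli buffer (4% SDS, 20% glycerol, 125 mM Tris-HCl pH 6.8, 10% β-mercaptoethanol, 0.02% bromophenol blue). Leave at room temperature, initially for 45 minutes. This may limit aggregation or proteolysis.
4. Blot beside the untagged parent so that faint signals can be told from background. Search below the expected position, since membrane proteins can look a fifth smaller.
5. If the lane stays empty, compare both temperatures using one fresh lysate on one gel, which removes differences between preparations. If neither works, check transfer, construct and immunofluorescence.
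6. Bank every line with a tag-specific band and record its incubation temperature, retaining 37°C wherever that worked.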